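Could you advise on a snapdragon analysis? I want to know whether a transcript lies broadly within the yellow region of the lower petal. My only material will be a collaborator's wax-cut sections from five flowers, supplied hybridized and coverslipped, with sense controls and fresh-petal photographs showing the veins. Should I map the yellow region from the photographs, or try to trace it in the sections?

Before settling for an indirect record, it's sensible to ask whether processing really erased the direct one. Signals often last unexpectedly well, as when delicate acetylated sugars on proteins remain detectable after electrophoresis and blotting. Snapdragon pigment can itself survive embedding, so people who rely on fresh photographs may overlook a better reference in the section.

That opportunity exists only while the wax is on, however. Your slides will arrive hybridized, which means that they will already have passed through the dewaxing and processing that remove the colour.

Use the photographs. Find veins that you can recognise in both picture and section, transfer the yellow region using those landmarks, and score expression separately in each of the five flowers. That suits the broad comparison you want.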